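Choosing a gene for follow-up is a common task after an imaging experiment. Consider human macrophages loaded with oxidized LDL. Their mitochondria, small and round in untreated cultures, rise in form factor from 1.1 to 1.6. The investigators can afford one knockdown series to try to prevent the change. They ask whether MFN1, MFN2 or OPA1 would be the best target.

All three candidates encode fusion proteins, so the shortlist assumes something the images have not established. Form factor, perimeter²/(4π × area), is 1 for a circle and increases with almost any distortion. A short rod and a round mitochondrion shedding a small bud can both score about 1.5.

Determine whether the organelles grew or shrank before selecting a gene. Fix both conditions for transmission electron microscopy at the time point used for fluorescence imaging. In roughly 100–150 profiles per condition, drawn from several donors, record the longest distance between two edges. Examine donor averages alongside the full distributions, since the angle of sectioning affects each measurement.

Longer profiles, together with continuous tubules in the original images, justify targeting fusion. Smaller profiles favor fragmentation and make DNM1L, which encodes the fission protein DRP1, the more informative target.

Direct evidence for budding as the source of higher scores is sparse, so the score cannot justify choosing DNM1L either. Use size as a readout in the knockdown experiment as well.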